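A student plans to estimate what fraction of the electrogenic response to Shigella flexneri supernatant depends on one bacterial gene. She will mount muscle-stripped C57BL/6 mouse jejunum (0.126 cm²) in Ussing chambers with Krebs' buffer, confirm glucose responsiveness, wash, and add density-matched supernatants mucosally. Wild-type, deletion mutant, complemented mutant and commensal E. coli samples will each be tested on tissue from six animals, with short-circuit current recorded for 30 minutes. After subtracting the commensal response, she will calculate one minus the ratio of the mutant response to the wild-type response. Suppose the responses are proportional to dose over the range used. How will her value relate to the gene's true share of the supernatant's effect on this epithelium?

If her fraction came out wrong despite good glucose responses and full complementation, I would look first at the commensal subtraction. Short-circuit current registers sodium-coupled nutrient absorption as well as anion secretion, and spent medium contains amino acids and peptides. Matching density doesn't guarantee that E. coli and Shigella leave identical amounts behind, and complementation cannot reveal a background shared by all three Shigella strains.

That background cancels from the wild-type minus mutant difference, but any mismatch remains in the denominator. As an illustration, if the gene contributes 20 units and other Shigella factors contribute 20, the true share is 50%. Four units of unsubtracted background would give 45%, and four units of oversubtraction would give 56%. Halving the estimate would require a mismatch as large as the entire specific response. With closely related organisms grown to the same density in the same medium, that is unlikely unless the specific response is very small.

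The other candidate is the glucose test, since residual glucose could alter the baseline or leave a drifting current. However, washing removes most of it, and every group receives the same treatment. Once the baseline has settled, it is unlikely to distort the ratio appreciably. Saturation, which would otherwise conceal part of the gene's contribution, is excluded by your assumption of proportionality.

Her value should therefore approximate the gene's true share of the response above commensal background, with no strong reason to expect bias in either direction. Restoration by complementation would support attributing that share to the deleted locus, including any effects it has on other secreted products. She should calculate it from the group responses with animal pairing retained, because individual ratios become unstable when denominators are small, and report it for mouse jejunum under these growth conditions.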